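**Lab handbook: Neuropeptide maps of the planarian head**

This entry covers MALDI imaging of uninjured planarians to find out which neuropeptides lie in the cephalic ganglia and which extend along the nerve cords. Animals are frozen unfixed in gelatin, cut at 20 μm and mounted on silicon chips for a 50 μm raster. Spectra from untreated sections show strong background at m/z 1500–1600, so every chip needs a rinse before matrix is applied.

1. Photograph the section, so you can recognize damage later.
2. Rinse in ice-cold 150 mM ammonium acetate (10 s), then pure isopropanol (30 s), to clear the background.
3. **Transfer it, still wet, into a critical point dryer**, covered by about 10 ml of isopropanol. Both nitrogen and desiccator drying can crack these sections enough to disrupt the map, probably through capillary stress.
4. Fill with bone-dry liquid CO₂ (90 s slowly, 30 s normally) and purge for 4 min to displace the alcohol. Extend the purge if any remains.
5. Hold above 1200 psi and 31 °C for 4 min, which eliminates the liquid–gas interface.
6. Bleed slowly to 550 psi, keeping the chamber warm to prevent condensation, then vent.
7. Sublime α-cyano-4-hydroxycinnamic acid to 0.2 mg/cm². Humidify over 1 ml of 5% acetic acid (85 °C, 225 s) to draw peptides into the matrix.
8. Check for new cracks, residual background and known peptides in the ganglia. The supporting evidence is only qualitative, and some tissue may still be lost.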